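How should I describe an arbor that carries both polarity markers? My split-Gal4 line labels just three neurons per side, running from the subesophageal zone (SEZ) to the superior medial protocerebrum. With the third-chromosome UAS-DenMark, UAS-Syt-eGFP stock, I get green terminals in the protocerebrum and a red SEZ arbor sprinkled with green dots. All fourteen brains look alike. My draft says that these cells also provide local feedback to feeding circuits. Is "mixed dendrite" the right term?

Hold back the feedback claim. That reporter can give aberrant green SEZ staining with unrelated drivers, apparently independently of Gal4. A clean driver would not prevent it, and all fourteen brains share the reporter. The evidence is qualitative and comes from one laboratory, so test your own stock.

Most importantly, cross it to flies without Gal4, and stain and image the progeny beside experimental brains with identical settings. Leaving out the primary antibody will not reveal unwanted GFP expression. Also look for a recurring pattern with any unrelated drivers you have used.

Map your cells separately with a membrane marker, ideally in single-cell clones. Accept only dots that follow their branches in single sections and clearly exceed the range of the controls at that location. Check the protocerebrum likewise. If doubt remains, use tagged Bruchpilot-short with its own driverless control.

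For now, write: "Labeling suggests input in the SEZ and output in the protocerebrum. SEZ puncta were not interpreted as output because the reporter can label this region aberrantly." Real terminals may still be present, and blank controls would remove this concern.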